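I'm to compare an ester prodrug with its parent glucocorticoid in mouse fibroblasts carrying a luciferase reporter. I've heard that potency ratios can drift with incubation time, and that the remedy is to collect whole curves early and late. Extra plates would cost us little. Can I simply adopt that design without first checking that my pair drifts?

Yes, because the second reading is itself the check. Two agonists can pull apart as reporter builds up: diABZI-3 gains about 70-fold on SR-717 between 8 and 24 hours in THP-1 cells. I can't borrow that figure for fibroblasts, where my pair could hold steady.

I'll run plateau-to-plateau curves at both hours, three times independently, and test whether log(EC50 prodrug / EC50 parent) changes. Each ratio will carry its hour, and I'll spend time comparing onset at equally effective doses only if the ratio moves.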